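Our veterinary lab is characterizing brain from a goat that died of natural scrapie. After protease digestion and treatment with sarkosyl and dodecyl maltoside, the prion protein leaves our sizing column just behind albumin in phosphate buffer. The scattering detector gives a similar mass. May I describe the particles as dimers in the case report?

Measure their sedimentation first. Rodent prions can elute there despite being large, probably because the resin holds them until detergent micelles arrive. Micelles can swamp scattering too. Findings differ across labs, so check your goat material.

Compare load and peak with monomer and size standards on velocity gradients, one containing detergent, matching sample density to the top. Dimers stay high. Otherwise, report the sedimentation bound. Expect hundreds of kilodaltons to megadaltons for terminal, protease-resistant material, although small oligomers can dominate in early infection or after in vitro amplification.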